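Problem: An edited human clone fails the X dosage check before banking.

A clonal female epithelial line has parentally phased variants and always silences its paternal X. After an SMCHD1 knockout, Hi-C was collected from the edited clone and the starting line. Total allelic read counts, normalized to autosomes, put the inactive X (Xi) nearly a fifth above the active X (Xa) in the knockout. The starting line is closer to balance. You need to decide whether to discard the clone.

Likely cause: Totals include pairs within a chromosome (cis), which can exaggerate Xi abundance. Autosomes cannot correct an X-specific bias. The starting line is also an unreliable control, because altered folding may enlarge the bias.

Fix: Recount using only pairs between different chromosomes (trans). Remove duplicates and pairs linking the two Xs, and require mapping quality of at least 30 at both ends. Genotype each end independently of its mate. Divide the paternal/maternal ratio on X by the ratio of summed paternal to summed maternal autosomal counts, omitting clearly imbalanced autosomes.

Interpretation: Compare the result with the scatter of autosomes normalized the same way. Balance gives about 1, and an extra Xi in every cell gives about 2. An excess that vanishes in trans suggests a contact artifact and is no reason to discard the clone.

Confirm: Support for this approach comes from a few related mouse lines, so check allelic ratios in genomic DNA. Karyotype before banking, since 1:1 and 2:2 give identical ratios.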